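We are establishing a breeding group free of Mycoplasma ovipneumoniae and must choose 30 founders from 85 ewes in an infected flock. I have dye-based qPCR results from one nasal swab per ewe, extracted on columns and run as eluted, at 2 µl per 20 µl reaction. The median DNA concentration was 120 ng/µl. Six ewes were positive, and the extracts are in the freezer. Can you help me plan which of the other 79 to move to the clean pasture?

What stands out is that your negatives come from undiluted nasal extracts, at about 240 ng of DNA per reaction. Such extracts can block qPCR despite column cleanup, so there may be several hidden positives for each one you found. Do not move any ewes yet.

1. Review each extract's DNA concentration. Around 200 ng per reaction is a warning, but no cutoff is validated, and the DNA itself is not proven to be the cause.
2. Retest all 85 neat and at 1:10, mixing 5 µl of extract with 45 µl of water. Exclude any ewe with the correct melt peak in either well.
3. Calculate ΔCq as diluted Cq minus neat Cq. It should match the magnitude of your standard curve's slope, about 3.3. Clearly lower or negative values mean inhibition.
4. Count dilution-only and neat-only positives to choose a working dilution, because the most inhibited samples have no ΔCq at all. If nothing is rescued and ΔCq is near 3.3, keep using neat DNA.
5. Resample every remaining candidate from the nasopharynx. This is essential, because even diluted nasal extracts can miss most carriers. Have your veterinarian pass a long swab ventromedially through one nostril, judging depth by the distance to the inner corner of the eye. Expect more target, less background DNA and less inhibition, but still run both concentrations.
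6. Check for remaining inhibition with a spiked control or a further dilution. If you need loads for inhibited samples, multiply the diluted well's estimate by ten.
7. Test a subset, including qPCR negatives, by conventional 16S or nested rpoB PCR, and sequence the products. Related mycoplasmas can give a 16S band too.

Choose founders from the ewes with uninhibited, negative nasopharyngeal results, then isolate and retest them. The evidence for the size of the dilution gain is limited, so rely on your own paired wells.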